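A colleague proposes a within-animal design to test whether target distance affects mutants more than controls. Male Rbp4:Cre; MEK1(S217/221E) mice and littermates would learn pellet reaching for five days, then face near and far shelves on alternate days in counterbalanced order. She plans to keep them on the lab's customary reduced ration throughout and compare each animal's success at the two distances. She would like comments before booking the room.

Each paired score comes from a mouse that works for food and stays well through training and both shelf positions. The ration is therefore my main concern. These mutants can become sick and die on customary mild restriction, although the evidence goes no further than anecdote. Their driver also recombines in the liver, and their livers are enlarged, but a link to the deaths has not been tested. Using each mouse as its own control cannot rescue a pair that is never completed.

I would replace the ration with a 2-4 hour fast before a single 5-minute session each day, identical for both genotypes and distances. Mutants and controls learn within five days this way. We cannot yet say that more of them survive, so monitoring remains essential.

She should define humane endpoints, follow weight, condition and survival in freely fed mice at testing age, and start healthy animals at 2 hours. My recommendation is to book the room on that basis, continue if they stay well and reach readily, and stop fasting the mutants if they decline.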